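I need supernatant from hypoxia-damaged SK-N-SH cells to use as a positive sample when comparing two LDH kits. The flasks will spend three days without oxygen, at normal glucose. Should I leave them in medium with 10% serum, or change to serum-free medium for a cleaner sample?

Leave the serum in. Without it, these cells can stay nearly undamaged for all three days, so your cleaner sample might contain little released LDH. With it, expect release from around 48 hours.

Not every lab gets the same result, so first try both media under hypoxia and normoxia, equally seeded, and sample daily. Use separate cell-free blanks and total-lysis wells for every condition, as serum carries LDH and influences growth. Go serum-free only if it gives clear injury above normoxia that matches or exceeds the serum arm. Otherwise, prepare your flasks with 10% serum.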